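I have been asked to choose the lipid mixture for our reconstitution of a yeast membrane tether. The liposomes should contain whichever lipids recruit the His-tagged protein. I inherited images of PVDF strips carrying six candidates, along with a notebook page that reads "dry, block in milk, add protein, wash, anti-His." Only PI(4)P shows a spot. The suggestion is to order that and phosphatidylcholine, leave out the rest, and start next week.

Before ordering, I need to repeat the strips with the dried membrane going directly into fresh blocking buffer that already contains the tether. The old strips met milk first, which can weaken or erase real binding, so I could be omitting a lipid the tether needs. The likely reason, though unproven, is that bulky milk proteins cover the tiny head groups. If everything arrives together, the tether can compete for lipid while the large excess of milk still coats the PVDF.

I will dissolve the candidates in 65:35:8 chloroform:methanol:water, make tenfold dilutions from 10 to 0.01 mg/mL, and spot 1 µL of each. While they dry for 30–60 minutes, I will make 5% skimmed milk in PBS with 0.1% Tween 20 (PBST), since stale buffer can ruin the assay, and mix in the tether at 2 µg/mL.

The unblocked strips will rock in that mixture for 1.5 hours at room temperature. Next come four ten-minute PBST washes, an hour in anti-His and an hour in HRP-conjugated secondary. Both antibodies go in blocking buffer, and I will repeat the washes after each. Then I will detect by chemiluminescence, staying below saturation.

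For controls, I need a solvent spot, a nonbinding lipid, an unrelated His-tagged protein and a known binding pair. If spots are weak, I will raise the lipid concentration, because bigger drops mostly spread and extra protein invites false signals.

Support for this order covers only a few lipid–protein pairs, so I cannot predict the gain. I will run a pre-blocked duplicate, give it the same 1.5 hours with protein, and capture both in one exposure. Either order can produce false positives, so candidates must pass liposome sedimentation before I settle the recipe.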